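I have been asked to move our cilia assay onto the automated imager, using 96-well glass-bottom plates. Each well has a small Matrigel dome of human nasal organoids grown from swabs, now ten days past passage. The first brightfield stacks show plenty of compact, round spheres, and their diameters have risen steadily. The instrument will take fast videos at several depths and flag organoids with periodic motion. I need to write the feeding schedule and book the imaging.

The imager needs motion to detect, so where will the cilia grow? In Matrigel they face inward. Lung organoids expand as hollow cysts, but nasal ones mostly stay solid, probably leaving cilia no room. Sending my compact spheres straight into differentiation could give me nearly motionless plates. I should open their lumens first.

Today, day 0, the wells get Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, without growth factors or inhibitors, even DAPT. I will repeat that feed on day 2. The day 4 stacks should show more hollow organoids and wider cavities. Then I will start complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT, feeding on alternate days.

I will book day 14, report beating organoids as a fraction of all those imaged, and stain for acetylated tubulin afterward.

Support for this pretreatment is qualitative, and results elsewhere are mixed. One column per donor will therefore switch directly, so I can see whether it helps in our plates.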